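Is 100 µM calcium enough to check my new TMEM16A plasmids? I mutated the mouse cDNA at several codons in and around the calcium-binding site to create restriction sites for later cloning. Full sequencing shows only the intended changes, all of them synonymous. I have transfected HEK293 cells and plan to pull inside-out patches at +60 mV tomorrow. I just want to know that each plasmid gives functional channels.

Yes, that is enough. High calcium becomes a poor test when amino acid replacements damage the binding site, because functional channels may then stay shut even at 10 mM. Such mutants call for an activator that is less affected by the damage, such as millimolar cadmium. Your changes are synonymous, so every plasmid encodes the wildtype protein, with a calcium EC50 near 1 µM. Record a calcium-free baseline, apply 100 µM calcium promptly after excision, and confirm that the current disappears on washout. Run the parent plasmid alongside for reference.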